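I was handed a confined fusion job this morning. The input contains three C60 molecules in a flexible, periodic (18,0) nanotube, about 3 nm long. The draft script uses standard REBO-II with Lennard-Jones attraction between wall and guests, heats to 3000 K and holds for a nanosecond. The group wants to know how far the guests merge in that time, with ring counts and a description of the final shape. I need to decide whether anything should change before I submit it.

A hasty write-up would call a curved, closed product a failed ribbon and blame the potential. Does that worry belong here?

It belongs to hydrocarbon guests. Their hydrogen obstructs fusion, so one raises the attractive C–H exponent from 1.4344 to around 1.54 Å⁻¹, taking care to leave enough edge hydrogen for a flat strip. In that setting, curling suggests that the bond has been softened too far.

My guests are C60, and the periodic wall is also pure carbon. There is no hydrogen anywhere in the cell, so the C–H term never contributes a force, and scanning it would accomplish nothing. Fullerenes merge by rearranging carbon bonds, and elongated capsules or a short inner tube are the expected products.

I will therefore submit the script with its standard parameters. I will use several starting orientations, confirm that the host survives, minimize, and report links between cages, ring sizes and overall shape. If merging is incomplete, I will say so, noting that a nanosecond is very brief compared with laboratory annealing.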